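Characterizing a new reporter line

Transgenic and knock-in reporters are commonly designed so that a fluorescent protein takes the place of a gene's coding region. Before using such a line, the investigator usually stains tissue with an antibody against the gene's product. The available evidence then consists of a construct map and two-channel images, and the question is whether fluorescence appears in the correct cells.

Colocalization answers this only when the two signals are independent. Despite the map, native codons may remain fused to the reporter. An antibody recognizing that fragment will label even ectopically fluorescent cells.

Before counting, compare the stain's subcellular distribution with that in nontransgenic tissue. A nuclear antigen that now fills fluorescent cytoplasm is a warning. Sequence and translate the actual junction, and test any fusion for antibody binding in cultured cells. Where binding occurs, use another readout, such as in situ hybridization for native RNA absent from the reporter transcript.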